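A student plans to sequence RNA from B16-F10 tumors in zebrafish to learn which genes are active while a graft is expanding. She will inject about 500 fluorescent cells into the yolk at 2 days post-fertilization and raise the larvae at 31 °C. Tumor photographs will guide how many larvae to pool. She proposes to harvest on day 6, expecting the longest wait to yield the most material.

**1. Would that harvest capture expanding tumors?**

No. Such grafts build up through day 3, lose cells abruptly over the next day and dwindle through day 6. She would be sequencing the survivors of a shrinking tumor, with less material than she expects.

**2. How should she choose the day and pool size?**

Laboratories see different outcomes, so she needs her own curves. She should photograph yolk and perivitelline grafts at 31 °C daily from day 0 to day 6, without taking a peak for granted, and change sites if only perivitelline grafts grow. Projected area × mean fluorescence, calibrated to cell number, estimates cells per larva. Pool size is cells required ÷ (cells per larva × fraction recovered).

**3. What if she also wants late yolk samples?**

She should give a tolerated dose of dexamethasone, which prevents the abrupt loss, and keep vehicle controls. The steroid itself alters gene expression, so those samples need a separate analysis. For her main question, she should harvest untreated grafts while burden is still climbing, around day 2.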